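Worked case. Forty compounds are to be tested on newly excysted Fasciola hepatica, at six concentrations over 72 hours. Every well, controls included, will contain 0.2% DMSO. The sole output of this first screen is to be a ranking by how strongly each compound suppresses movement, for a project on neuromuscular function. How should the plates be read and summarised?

Solvent effects are the usual worry, but equal DMSO in the controls accounts for them.

More interesting is the resemblance to assays in which an easy sign substitutes for a harder outcome. These exaggerate success when the conclusion requires something beyond what was observed. Juvenile flukes can remain alive for days at about a thousand times a compound's motility IC50, so neither complete nor potent immobilisation estimates killing, and a flukicidal claim needs a viability test.

This ranking, however, concerns movement itself. A paralysed, living fluke is a correctly scored result, so ordinary motility recording is sufficient.

Record the wells at 24, 48 and 72 hours. Express movement relative to solvent controls from the same time point, fit a concentration–response curve for each compound, and rank the 72-hour values under the heading "IC50 for motility inhibition".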